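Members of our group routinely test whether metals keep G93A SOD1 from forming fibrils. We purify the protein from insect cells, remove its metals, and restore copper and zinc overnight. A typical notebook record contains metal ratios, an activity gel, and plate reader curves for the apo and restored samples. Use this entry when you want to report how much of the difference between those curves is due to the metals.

1. Save unstripped protein and measure its metals, because it provides a reference that bypasses reconstitution.
2. Compare maleimide-PEG gel shifts across unstripped, apo and restored samples. Fewer shifts reveal thiol loss, which copper can cause despite normal loading and activity.
3. Test restored protein where unstripped protein aggregates, because reconstitution can exaggerate protection.
4. Strip it again, since protection from binding should disappear.
5. Credit metals only if thiols persist and aggregation returns. Otherwise, report unstripped versus apo with occupancies, without claiming oxidation caused the block, since that evidence is correlational.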